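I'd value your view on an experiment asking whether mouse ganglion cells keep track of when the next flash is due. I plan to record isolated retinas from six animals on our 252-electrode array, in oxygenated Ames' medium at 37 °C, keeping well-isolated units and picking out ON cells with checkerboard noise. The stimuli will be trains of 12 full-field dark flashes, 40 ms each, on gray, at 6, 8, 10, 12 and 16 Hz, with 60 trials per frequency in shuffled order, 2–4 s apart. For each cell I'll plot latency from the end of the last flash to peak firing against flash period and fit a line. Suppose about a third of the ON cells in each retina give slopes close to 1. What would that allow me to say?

Let's draw the last flash and mark when the next would have begun, one period minus 40 ms after it ends. A cell firing at a fixed delay from that missing flash gives a slope of 1, while one responding at a fixed delay from the last real flash gives 0. Our periods run from about 63 to 167 ms, so we are looking for a shift of roughly 104 ms.

This omitted-flash method was worked out largely in salamander retina. It relies on circuitry that resolves individual flashes and on a final burst sharp enough to time. Does mouse have those properties? At 37 °C and light levels that engage cones, it can follow 6–16 Hz, and its timing precision is much finer than 104 ms. The transfer is reasonable, and the rasters will let us separate the final burst from responses to individual flashes.

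Next we notice that fixed-width flashes darken the train more at higher frequencies, occupying 24% of the time at 6 Hz and 64% at 16 Hz. Returning to gray is therefore a larger brightening after fast trains, which could make ON cells fire earlier. That pushes in the same direction as our effect. To explain it entirely, though, a less than threefold change in step size would have to shift latency by about 100 ms and track the period across cells and retinas. A few tens of milliseconds is a more plausible rough estimate. Steps from each train's mean luminance back to gray would measure that contribution.

With good linear fits, we could therefore say that about a third of the sampled mouse ON cells fire at a nearly constant delay after the next flash was due, so their timing carries the train's period. That supports temporal prediction in an operational sense, generated within the retina. It doesn't tell us whether resonance or synaptic adaptation produces it, or whether the ganglion cells compute the timing or inherit it.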